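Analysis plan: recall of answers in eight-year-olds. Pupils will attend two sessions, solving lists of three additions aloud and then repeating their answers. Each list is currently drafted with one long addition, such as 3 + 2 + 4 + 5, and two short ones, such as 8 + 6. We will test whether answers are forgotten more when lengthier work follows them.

We expect poorer recall of long-addition answers even with positions balanced, although an addition does not lengthen its own answer's retention. The drafted lists give easier answers longer waits, which could conceal forgetting. We will therefore use all eight short and long combinations, counterbalanced across sessions, and score against pupils' own answers.

Our model is logit(probability recalled) = pupil intercept + categorical position + session + b × own addition long + d × later long additions. We will report the own-addition cost b separately from d, which measures forgetting through delay and interference together.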